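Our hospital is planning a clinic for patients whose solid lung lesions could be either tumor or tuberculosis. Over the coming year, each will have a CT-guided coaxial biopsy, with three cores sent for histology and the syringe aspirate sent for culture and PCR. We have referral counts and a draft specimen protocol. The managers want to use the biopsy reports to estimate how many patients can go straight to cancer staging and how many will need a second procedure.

None of the aspirate will be examined for tumor, so the protocol itself will create some of those second procedures.

A core samples one narrow track, which may contain only inflammation or necrosis beside a cancer. Suction collects loose cells from around the tip. Embedded in paraffin as a cell block, these reveal fewer cancers than cores do, but partly different ones.

Let m be the fraction of cancers missed by cores, and r the fraction of those misses caught by the block. Together they miss m(1 − r). Among N cancers, N × m × r more can proceed directly to staging. Provisionally, take m as about a tenth and r as about a half. Revise the protocol before counting:

1. Fix two or three cores in 10% formalin and request organism stains.
2. Remove the gun and aspirate through the introducer with a 10 mL syringe before withdrawal. Check position against the initial images, since bleeding can enlarge the apparent target. Try even after failed coring if the patient is stable.
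3. Keep sterile, unfixed portions for mycobacterial/fungal culture and tuberculosis PCR, plus anaerobic culture if bacteria are suspected. Agree on volumes with both laboratories.
4. Put the remainder in formalin for a cell block, however good the cores look.
5. Refer for staging if either specimen is malignant. Pursue suspicious lesions even with negative pathology or positive cultures.

The planning values rest on limited retrospective evidence and may not transfer, especially to ground-glass lesions. Any added procedural risk is unmeasured. Record each specimen separately, and confirm diagnoses by surgery, further biopsy, microbiology or about two years of follow-up. Cancers found only by the block, divided by all confirmed cancers, gives your own m × r. Count inadequate specimens from cancers as misses.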